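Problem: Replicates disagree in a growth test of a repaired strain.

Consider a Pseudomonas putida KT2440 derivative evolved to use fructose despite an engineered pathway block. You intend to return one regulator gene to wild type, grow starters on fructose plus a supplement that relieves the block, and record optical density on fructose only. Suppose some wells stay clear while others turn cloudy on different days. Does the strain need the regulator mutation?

Interpretation: It may well need it, since erratic growth suggests suppressor mutations. With serA revertants of one glycerol-evolved E. coli Δeno background, starters containing the assay substrate can yield growing cultures with fresh mutations in the restored gene. The substrate probably favors these mutants before the assay, and washing does not prevent their escape. That makes your fructose starter worth checking.

Action:

1. Sequence the regulator gene from end to end in each cloudy revertant well. Reading only the repaired position misses substitutions elsewhere.
2. Choose a carbon source that enters on the same side of the block as fructose.
3. Divide verified revertant and evolved parent colonies between starters with fructose and starters with the replacement, keeping the supplement in both.
4. Wash the cells and spread known numbers on fructose-only and permissive plates.

Switch starters if the replacement removes early revertant colonies on fructose while preserving revertant viability and good parental growth. Then follow about eight independent cultures individually for at least five days, and base your verdict on that run.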